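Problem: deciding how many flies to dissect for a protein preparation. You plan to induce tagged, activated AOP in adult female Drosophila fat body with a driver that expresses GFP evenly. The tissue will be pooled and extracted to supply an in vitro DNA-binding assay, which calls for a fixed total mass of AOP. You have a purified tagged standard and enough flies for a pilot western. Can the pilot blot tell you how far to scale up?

A western measures the protein pooled from all the extracted cells. That causes trouble when a fold change is assigned to individual cells, because activated AOP accumulates strongly in only about a quarter of fat body nuclei even when the driver expresses GFP evenly. A per-cell claim requires staining AOP and counting responders.

Your assay, however, calls for a total mass. The tube contains the same amount whether a few cells or all of them supplied it, so the blot measures what you need.

1. Induce the pilot flies at the age, drug concentration and duration intended for the full preparation.
2. Dissect several independent pools, recording the number of flies in each.
3. Extract them with the buffer and clarification procedure you will use at full scale, and record the final volumes.
4. Run a dilution series of each extract beside known masses of the standard. Probe for the tag and use only bands within the linear range.
5. Read the mass in each lane from the standard curve. Multiply by the total extract volume divided by the volume loaded, correcting for any dilution.
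6. Divide by the number of flies to obtain yield per fly, and compare pools to see how much it varies.
7. If you will purify the protein, take a pilot extract through that procedure and measure the fraction recovered. Otherwise, set recovery to 1.
8. Calculate flies needed = required mass/(yield per fly × recovery).

If the dilutions give inconsistent estimates, check for saturated bands or uneven transfer and rerun the blot. If the pools differ appreciably, plan from the lower yields so that you do not run short.

No responding fraction enters this calculation. Scale up directly from the pilot western, with a margin for handling losses.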